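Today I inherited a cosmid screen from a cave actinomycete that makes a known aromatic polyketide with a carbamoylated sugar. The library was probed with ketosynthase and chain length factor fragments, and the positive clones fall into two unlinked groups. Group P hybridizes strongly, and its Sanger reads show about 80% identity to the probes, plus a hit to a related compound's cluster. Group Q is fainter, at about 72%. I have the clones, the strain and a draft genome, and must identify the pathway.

I should find which group carries the genes for the carbamoylated sugar and, if its minimal PKS is complete, treat it as the source of the whole molecule. That holds even if it is Q. Hybridization strength is another readout of core similarity, which follows ancestry more than final structure. The producer could be fainter with both probes and have no hit to a related compound.

First I'll map both groups onto the draft genome, since a cosmid may stop partway through a cluster. Then I'll run tblastn across the assembly with characterized deoxysugar enzymes, glycosyltransferases and a sugar carbamoyltransferase such as NovN. I want complete genes lying together.

If they accompany Q's ketosynthase, chain length factor and acyl carrier protein, my hypothesis is Q alone. I'll be tempted to let P make the backbone, but that needs a missing function in Q or an experiment pointing to cooperation. If both have the same tailoring genes, I'll record the origin as unresolved.

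Next I'll compare transcripts from P and Q under producing and nonproducing conditions. If the clusters stay silent, I'll overexpress a SARP activator in several media, with empty-vector controls.

The support for trusting gene location is slim, and labs have not all found the same thing, so I need my own test. I'll inactivate the ketosynthase that tracks production, look for loss of the compound, and complement to recover it.

Finally, I'll assemble the entire cluster from overlapping cosmids and express it in another host, with and without the activator. An empty extract could simply mean silence, so it wouldn't establish a need for P.

Every LC-MS run should also cover the N-acetylcysteine adducts, at plus 163.03 Da and, after oxidation, plus 161.01 Da. These derive from mycothiol, whose genes can lie elsewhere, so I'll leave them out of my search.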